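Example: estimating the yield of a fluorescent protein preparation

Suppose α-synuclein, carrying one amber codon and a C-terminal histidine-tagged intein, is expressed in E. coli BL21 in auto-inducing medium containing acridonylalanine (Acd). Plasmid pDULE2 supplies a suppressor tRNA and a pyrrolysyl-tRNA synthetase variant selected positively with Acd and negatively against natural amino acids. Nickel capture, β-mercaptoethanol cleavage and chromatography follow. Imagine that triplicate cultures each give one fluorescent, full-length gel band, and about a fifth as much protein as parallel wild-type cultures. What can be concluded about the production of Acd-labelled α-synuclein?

Your purification selects for readthrough, because chains that stop at the amber codon never acquire the histidine-tagged intein. Fluorescence in the full-length band then shows that Acd was incorporated, since α-synuclein has no comparable fluorescence of its own.

The band could also contain protein with a natural amino acid at that site. To dominate, however, this background would have to exceed a tenth of wild-type production. Ordinary amber readthrough in BL21 is roughly a percent or less, and your synthetase was selected against natural substrates, so a minor contribution is more likely. That selection would not exclude a synthetic impurity in the Acd, but the impurity would need to be abundant or strongly preferred, and nothing here points to either.

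The yield comparison could mislead if it rests on uncorrected absorbance at 280 nm, because α-synuclein lacks tryptophan and Acd adds appreciable absorbance. Gel staining or a colorimetric assay avoids this.

You can reasonably conclude that the system reproducibly makes full-length, Acd-labelled α-synuclein, with recovered protein at about 20% of the wild-type yield and probably mostly labelled. That figure is a relative preparation yield. To quote the percentage of molecules carrying Acd, you would need an intact mass spectrum.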